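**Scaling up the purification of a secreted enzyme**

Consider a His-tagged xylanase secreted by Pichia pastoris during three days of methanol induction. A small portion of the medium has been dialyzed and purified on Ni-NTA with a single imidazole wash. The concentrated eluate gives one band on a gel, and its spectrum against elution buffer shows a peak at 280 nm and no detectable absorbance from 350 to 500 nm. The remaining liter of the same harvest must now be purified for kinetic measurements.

The small-scale procedure should be scaled up unchanged. Dialyze the medium against PBS so that the enzyme binds efficiently, and load it onto a proportionally larger bed of resin. Wash with 20 column volumes of 20 mM Tris, 150 mM NaCl, pH 8.0, containing 20 mM imidazole. Raise the imidazole to 300 mM to elute, then transfer the enzyme into assay buffer.

This decision rests on the spectrum. Products secreted by Pichia, particularly after methanol induction, sometimes retain a yellow pigment that clings to the protein through imidazole and high-salt washes. Electrophoresis gives no warning of it, but it produces a broad absorbance peak near 400 nm. Where that peak appears, a remedy worth testing is an on-column wash with 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO), followed by 30 of detergent-free buffer, although its use is supported only for nanobodies.

The untreated xylanase does not absorb in that region, so there is no detectable pigment to remove. Adding detergent would lengthen the purification and risk the enzyme's activity for no benefit.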